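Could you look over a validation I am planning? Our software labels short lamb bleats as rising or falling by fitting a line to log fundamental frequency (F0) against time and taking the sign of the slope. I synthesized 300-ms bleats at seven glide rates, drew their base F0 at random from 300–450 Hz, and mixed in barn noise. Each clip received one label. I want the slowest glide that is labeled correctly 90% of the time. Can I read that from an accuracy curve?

Yes, fit accuracy against log rate for each direction and read off the 90% points, bootstrapping over clips for confidence intervals.

One-sound up/down labeling becomes misleading when a listener answers partly by overall pitch height, calling high sounds "up" even when they fall. That calls for an odd-one-out task with sweeps sharing one range. Your labels, however, come from the sign of a fitted slope. Transposing a bleat upward adds a constant to log F0, which changes only the intercept. Height has no place in that decision rule, so your existing labels will serve.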